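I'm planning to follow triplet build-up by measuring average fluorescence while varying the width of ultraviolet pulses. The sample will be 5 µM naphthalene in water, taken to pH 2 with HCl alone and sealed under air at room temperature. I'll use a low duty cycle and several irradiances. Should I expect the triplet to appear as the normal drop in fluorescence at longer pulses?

With microsecond kinetics in an unbuffered solution, it is worth asking whether the light could change the fluorophore's protonation. Slow traffic between a dim form and a bright one would add its own relaxation to the curve. This is probably why tryptophan in plain acid grows brighter over 0.5–10 µs, disguising its triplet unless something like 40 mM HEPES is present.

That route needs a group that can gain or lose a proton under your conditions. Tryptophan has a carboxyl group with a pKa near 2.5. Naphthalene is a hydrocarbon with nothing that titrates anywhere near pH 2, so there is no second protonation form to accumulate.

So yes, triplet build-up should lower the normalised fluorescence as pulses lengthen, and more so at higher irradiance. Keep your HCl preparation and use the normal dark-state analysis.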